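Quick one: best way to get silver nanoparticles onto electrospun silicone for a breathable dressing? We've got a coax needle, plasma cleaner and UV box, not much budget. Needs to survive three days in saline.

I'd coat the mat with polydopamine and grow the silver on that. It's cheap, grips silicone when wet, and is thin enough to keep the pores open.

- Cure the mat and wash out the sheath completely.
- Treat with air plasma for 30 to 60 seconds per side, then wet it immediately.
- Rock it in fresh 2 mg/mL dopamine hydrochloride in 10 mM Tris, pH 8.5, open to air, for 4 to 12 hours. Rinse well.
- Soak in 10 to 50 mM silver nitrate overnight in the dark, using deionized water because chloride precipitates silver. Polydopamine does the reducing, and 15 to 30 minutes of UV can boost a low loading.
- Rinse and dry on a frame so the fibers don't pack together.

If dopamine is out of reach, use plasma, then 1 to 2% APTES in ethanol, then citrate-stabilized silver colloid. Plasma and UV reduction alone is cheapest but sheds more. I'd skip spinning the silver in, since it mostly washes off with the sheath or gets buried in the core. ZnO in the sheath around uncured silicone can also leave a nearly airtight film after curing and washing. Silver may not do the same, but if you try it, check airflow on a washed mat first.

Soak samples in saline at 37 °C for 72 hours with daily changes, then compare airflow and antibacterial activity with fresh and silver-free mats. Some conversion to silver chloride is normal, so judge by activity rather than color. Check cytotoxicity too, and use the lowest loading that works.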